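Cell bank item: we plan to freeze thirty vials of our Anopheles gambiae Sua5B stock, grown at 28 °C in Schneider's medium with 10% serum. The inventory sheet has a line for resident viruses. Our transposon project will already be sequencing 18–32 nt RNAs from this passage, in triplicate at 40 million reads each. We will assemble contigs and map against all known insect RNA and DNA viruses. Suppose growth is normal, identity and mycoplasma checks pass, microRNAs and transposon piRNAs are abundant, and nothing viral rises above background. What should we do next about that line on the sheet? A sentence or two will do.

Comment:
We would like to write "none detected" and move on, so we should work out what could be living in these cells and still give that result. Depth is hardly a concern with 120 million reads from the very passage we are freezing. A wholly unfamiliar virus could escape our references, but that limits any screen, and naming the method on the sheet deals with it.

The abundant microRNAs and piRNAs tell us that extraction and library preparation worked. They are host products made by their own pathways, though, whereas the viral signal we are counting on comes mostly from Dicer-2 cutting long double-stranded RNA. Could that pathway be defective, as it is in C6/36 cells? We have no particular reason to think so, since Anopheles lines generally respond to double-stranded RNA, and a replicating RNA virus should therefore leave some trace.

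A small DNA virus is harder to dismiss. A densovirus copies its genome in the nucleus with no obligatory double-stranded RNA stage, so the small RNAs it yields need not reflect how much virus is there. Some densovirus infections do show up in such libraries, but a quiet library cannot exclude one. That matters for this particular stock because Sua5B is known to carry Anopheles gambiae densovirus, AgDNV, as a persistent infection without obvious damage. Normal growth would be expected either way, and passing the identity check only confirms that we hold a line with that history. Our own subculture might be free of it, but we think carriage remains at least as likely as not, and thirty vials labelled clean could mislead people for years.

So we will run an AgDNV-specific PCR on DNA from this passage, with positive and no-template controls, before completing that line. Freezing can go ahead, with the entry reading "no viruses detected by small RNA sequencing; AgDNV associated with this line, PCR pending" until we have the answer.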